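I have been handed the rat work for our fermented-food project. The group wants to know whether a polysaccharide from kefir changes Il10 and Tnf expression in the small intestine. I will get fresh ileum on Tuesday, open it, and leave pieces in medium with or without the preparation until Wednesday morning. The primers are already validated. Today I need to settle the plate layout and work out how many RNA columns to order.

I should budget two RNA extractions per well, one for the tissue and one for whatever it has shed. Mouse ileum loses villi overnight, and those villi can carry the only measurable induction. If rat ileum does likewise, picking out just the tissue could give me a false negative, complete with good yield and steady reference genes from the wall. Putting both on one column would save money, but unresponsive wall would dilute the signal.

On Tuesday I will cut 1-cm lengths and sort them into those with and without a Peyer's patch. Each treated length gets a control of the same kind from the same rat, because villi from patch-bearing lengths may react more strongly.

On Wednesday I will set the plate on ice, lift out each length, and rinse it gently in cold PBS. That rinse goes into a tube with all the medium, transferred by wide-bore tip, and a rinse of the empty well. I will try 500 × g for five minutes at 4 °C, freeze the supernatant for cytokine assays, and lyse the pellet straight away. Any wash means another spin. The tissue gets homogenized by itself.

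For the analysis, I will subtract reference Cq from target Cq to get ΔCq, then take 2^−(treated ΔCq − control ΔCq). Fractions and patch categories stay apart, and my n is the number of rats.

The evidence behind this is limited and comes from mice, and the spin is only a first guess. I therefore need a pilot to see whether the pellet really contains villi, lengthening the spin if fragments still float. I will also compare pellet RNA amount and integrity across groups, in case the preparation affects shedding or survival.

I cannot predict which fraction will respond to this material, so all get assayed. If all are flat, I will try earlier harvests and check the preparation's activity.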